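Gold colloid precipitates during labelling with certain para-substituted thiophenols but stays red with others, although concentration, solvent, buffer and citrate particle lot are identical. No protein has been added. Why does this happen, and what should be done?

The most likely reason is that some of your thiols remove the particles' stabilizing charge without supplying a replacement. Citrate gold stays dispersed by electrostatic repulsion, and thiols displace citrate. The remaining charge tends to follow the para substituent's Hammett constant, σp. Electron-withdrawing groups (positive σp) preserve more, possibly because more of the thiol binds as charged thiolate. Donors such as methoxy, hydroxy and amino tend to cause aggregation despite their polarity.

Bridging is the next possibility if the substituent also binds gold, as an amine or second thiol can. This can occur well below full coverage, so lowering the dose may not cure it. Less often, a poorly soluble reporter comes out of solution. Check for cloudiness in buffer without gold, and lower the concentration if you see it.

Start by looking up σp for your compounds. Expect trouble below roughly −0.2, though that boundary may shift with dose, pH and particle size. If your failures fit, replace them with nitro, cyano or trifluoromethyl thiophenols, choosing among these by spectrum.

Titrate any troublesome reporter you need to keep into 100 to 200 µL portions at 0.1, 0.3, 1 and 3 µM. Use about 2 mM borate at pH 8.5, keep solvent below 1% and mix rapidly. Watch for violet colour or rising absorbance at 650 to 800 nm. A clear dose threshold suggests charge loss, while aggregation at very low doses suggests bridging.

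For the preparation itself, use the highest dose that stays red for ten minutes, then add 5 kDa thiol-PEG to 2 to 5 µM and leave for an hour before washing. If aggregation is too fast, add about 0.2 µM PEG first, followed by reporter and the remaining PEG. Include carboxyl PEG if you will attach antibodies. Spin gently and check recovery, because a red suspension can still form an irreversible pellet.

If a reporter still fails, substitute 4-mercaptobenzoic acid, whose carboxylate adds charge at alkaline pH, or one of your successful compounds with a distinct spectrum. Discard black deposits, which rarely redisperse, and don't pick conditions on Raman intensity alone, since aggregating samples are often the brightest.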